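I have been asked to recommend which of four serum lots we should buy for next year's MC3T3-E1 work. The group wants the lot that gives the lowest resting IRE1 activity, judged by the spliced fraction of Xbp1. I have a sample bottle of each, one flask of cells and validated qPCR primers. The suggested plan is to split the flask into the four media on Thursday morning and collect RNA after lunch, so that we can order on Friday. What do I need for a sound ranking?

The purchase rests on a resting value, and Thursday afternoon will not give me one. Simply passaging MC3T3-E1 cells sets off substantial Xbp1 splicing while they attach and spread. It crests about 6 hours after plating and is back to baseline by 24 hours. I would be ranking the sera on cells in the middle of that response.

Could I argue that all four get the same handling, so it cancels? That assumes the effects of serum and passaging just add, which isn't established. Lifting with EDTA won't rescue the plan either, as it produces about as much splicing as trypsin does.

So the seeding has to move. I will plate all four conditions from one suspension, at one density and on the same plastic, with replicate wells. I will give them at least a full day and harvest them together, so that time since plating is equal. Then I will rank the lots by spliced Xbp1 over total Xbp1.

I am seeding on Wednesday morning and collecting on Thursday, which still lets us order on Friday.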